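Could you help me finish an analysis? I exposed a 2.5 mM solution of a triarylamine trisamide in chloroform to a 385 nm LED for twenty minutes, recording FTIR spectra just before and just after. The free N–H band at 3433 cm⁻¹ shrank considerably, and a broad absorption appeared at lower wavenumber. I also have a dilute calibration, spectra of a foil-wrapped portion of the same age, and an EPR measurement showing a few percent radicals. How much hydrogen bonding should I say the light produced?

Such spectra arise from hydrogen bonding, oxidation or both. A few percent of radical cations can alter the spectra of several times as many molecules, apparently through mixed-valence association, so subtracting their percentage corrects too little.

Calculate α = 1 − A/(cℓε) from the free N–H area, total concentration, path length and monomer absorptivity. Report the dark value as an estimate, and the irradiated value and increase as upper bounds. Attribute bands near 3200 and 1566 cm⁻¹ to oxidised species. Claim added bonding only if 3290 and 1655 cm⁻¹ outgrow your wrapped control and scattering agrees.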